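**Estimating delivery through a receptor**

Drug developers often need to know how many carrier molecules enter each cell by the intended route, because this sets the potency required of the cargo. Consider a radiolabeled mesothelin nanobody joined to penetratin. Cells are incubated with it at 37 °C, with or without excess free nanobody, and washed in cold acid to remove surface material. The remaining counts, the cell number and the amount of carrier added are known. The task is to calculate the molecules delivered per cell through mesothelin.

Converting the competed counts directly into molecules can overstate delivery by this route. Free nanobody can also reduce a penetratin conjugate's association with cells that lack its target, and that loss would be credited to mesothelin.

Measure the loss by incubating mesothelin-knockout cells with and without competitor, beside the parental cells. Use identical cell amounts, concentrations, timing and temperature. Express acid-resistant counts as fractions of added activity, and calculate:

F = (unblocked − blocked) in parental cells − (unblocked − blocked) in knockout cells.

Multiply F by the number of carrier molecules added and divide by the cell number, propagating all four uncertainties. If the knockout shows no drop, ordinary subtraction is enough.

As a control, the labeled nanobody without penetratin should show almost complete blocking and negligible knockout binding. If the conjugate's blocked signal is higher in parental cells, titrate competitor on both lines and regard F as approximate.

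This correction rests on limited evidence and awaits validation, so repeat the controls whenever the peptide changes. Without negative cells, the result describes only blockable uptake.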